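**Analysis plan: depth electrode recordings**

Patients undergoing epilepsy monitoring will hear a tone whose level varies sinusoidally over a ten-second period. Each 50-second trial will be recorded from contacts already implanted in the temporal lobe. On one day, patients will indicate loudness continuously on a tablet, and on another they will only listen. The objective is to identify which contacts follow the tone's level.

The tablet task shares the tone's rhythm, so it can contribute harmonics even when the fundamental barely changes. Our outcome will therefore be L(0.1) − [L(0.08) + L(0.12)]/2, where L is mean log power, rather than a harmonic sum. Harmonics will enter only if present on the listening day, and will be estimated from that day.

Brief responses to each rise will be removed beforehand, because they can resemble slow tracking. We accept that no contact may retain a reliable fundamental. Since this reasoning rests on limited scalp evidence, we will compare days at each frequency.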